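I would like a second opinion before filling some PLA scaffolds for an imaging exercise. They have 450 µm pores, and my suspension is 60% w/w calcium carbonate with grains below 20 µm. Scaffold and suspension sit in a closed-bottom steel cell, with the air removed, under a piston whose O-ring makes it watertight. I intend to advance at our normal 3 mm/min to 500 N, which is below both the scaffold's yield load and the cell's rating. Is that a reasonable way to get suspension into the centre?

Yes, go ahead at 3 mm/min. Slow travel becomes a concern when a concentrated slurry is pressed in a mould that lets water out. There, the slurry probably loses water and stiffens before entering the pores, which is why such moulds call for about 100–200 mm/min. Your cell is watertight, so the suspension keeps its water however long the stroke lasts, and that reason for hurrying does not apply.

Mix the suspension just before loading so that it starts out uniform. Assemble the cell, remove the air as planned, advance to 500 N and stop. Force will climb steeply once the free space is gone, because water barely compresses, and your usual speed makes it easier to stop on target.

Release the load, take out the first scaffold, dry it and cut it through the middle. Look for carbonate in the central pores, as you would with any new filling procedure. If the centre resembles the edges, prepare the remaining scaffolds with the same settings.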